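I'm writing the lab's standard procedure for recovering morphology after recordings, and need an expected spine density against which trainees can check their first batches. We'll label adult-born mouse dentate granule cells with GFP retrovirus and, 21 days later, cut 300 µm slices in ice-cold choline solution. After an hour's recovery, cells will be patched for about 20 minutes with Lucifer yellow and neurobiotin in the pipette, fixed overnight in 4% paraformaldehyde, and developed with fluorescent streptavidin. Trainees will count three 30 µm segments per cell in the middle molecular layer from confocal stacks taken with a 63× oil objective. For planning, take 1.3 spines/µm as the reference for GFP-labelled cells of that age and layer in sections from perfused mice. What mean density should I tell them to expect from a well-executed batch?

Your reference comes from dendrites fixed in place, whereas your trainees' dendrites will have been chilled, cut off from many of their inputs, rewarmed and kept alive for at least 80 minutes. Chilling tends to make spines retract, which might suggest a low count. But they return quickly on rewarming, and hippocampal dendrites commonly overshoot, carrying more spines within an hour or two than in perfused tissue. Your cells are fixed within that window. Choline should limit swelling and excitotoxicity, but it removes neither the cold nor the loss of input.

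Does that overshoot belong to cells like yours, though? It describes unpatched neurons, chiefly CA1 pyramidal cells. Yours are granule cells just acquiring their first spines, and each will also be dialysed through a pipette. With cell type, maturity and handling all different, I can't carry the increase across. Rapid spine turnover doesn't settle it either, since it could favour loss as easily as growth. Argument gets you only as far as distrusting 1.3 as a target.

What happens instead had to be measured experimentally in such cells. Their density comes out roughly 45% below that in perfused tissue, despite excellent labelling. Immature spines may retract during slicing or recording, but neither step has been established as the cause. Applied to your reference, that leaves a little over 0.7 spines/µm.

Tell trainees to expect about 0.75 spines/µm, with roughly 0.5 to 1.0 plausible for a well-executed batch. The figure has a slim basis and applies to cells of about this age, so mark it as provisional. Have one experienced person count your first good fills and some perfused GFP cells from the same layer, which will show the size of the drop in your hands, and revise the target accordingly.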